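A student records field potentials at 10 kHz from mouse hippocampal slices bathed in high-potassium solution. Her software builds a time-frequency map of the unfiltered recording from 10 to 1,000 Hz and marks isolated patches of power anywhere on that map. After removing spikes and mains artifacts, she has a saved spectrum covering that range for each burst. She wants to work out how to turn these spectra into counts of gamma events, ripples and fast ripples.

The natural first choice is each saved spectrum's burst peak. To justify it, model a burst as a sinusoid at f₀ under a Gaussian envelope with standard deviation σ. Its power is approximately

P(f) ∝ exp[−4π²σ²(f − f₀)²].

Filtering gives |H(f)|²P(f). With an 80–500 Hz passband and f₀ below 80 Hz, only the upper tail survives, creating a false ripple peak.

Her spectra are unfiltered and span 10–1,000 Hz, so H(f) = 1 and the maximum stays at f₀. She can simply bin the existing peaks, with boundaries at 80, 250 and 500 Hz.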